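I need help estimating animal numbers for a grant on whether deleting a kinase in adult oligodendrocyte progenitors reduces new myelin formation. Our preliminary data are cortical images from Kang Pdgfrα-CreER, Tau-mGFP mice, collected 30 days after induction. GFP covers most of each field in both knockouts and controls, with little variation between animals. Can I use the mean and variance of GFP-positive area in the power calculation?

GFP appears wherever the reporter has recombined and tau is expressed. With Kang, labeling can be widespread and seemingly nonspecific, even after one tamoxifen dose, so your variance may not describe new myelin. The labeled cell types remain unestablished.

Base animal numbers on a fresh Rivers Pdgfrα-CreERT2 pilot, verifying distinct cells at days 7 and 30 against vehicle and Cre-negative controls. Count internode-bearing cells, since some progenitors also fluoresce, and allow for deletion in only about half. Budget for confirmation by EdU/CC1 counts in Kang mice without Tau-mGFP, given 0.2 mg/mL EdU water from day 7 for about 24 days.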